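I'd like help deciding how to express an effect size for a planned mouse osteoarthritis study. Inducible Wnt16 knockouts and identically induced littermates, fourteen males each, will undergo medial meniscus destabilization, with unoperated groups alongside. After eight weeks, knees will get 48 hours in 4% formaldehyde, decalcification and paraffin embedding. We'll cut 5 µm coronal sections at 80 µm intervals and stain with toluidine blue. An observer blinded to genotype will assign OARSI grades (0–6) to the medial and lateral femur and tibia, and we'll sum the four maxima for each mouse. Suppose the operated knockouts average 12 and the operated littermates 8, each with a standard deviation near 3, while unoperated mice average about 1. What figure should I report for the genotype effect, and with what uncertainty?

Grading by eye involves judgement, but your observer is blinded and uses a defined scale, so reader error should not favour either genotype, and its random part is already in your standard deviations. The unoperated baseline of about 1 cancels if both genotypes share it. The standard error is 3 × √(2/14), or about 1.13, which you multiply by 2.06 for 26 degrees of freedom. Because the grades are ordinal, a difference in points is more defensible than a percentage.

Report that operated knockouts scored 4 points higher than littermates on the 0–24 summed OARSI scale, with a 95% confidence interval of about 1.7 to 6.3.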